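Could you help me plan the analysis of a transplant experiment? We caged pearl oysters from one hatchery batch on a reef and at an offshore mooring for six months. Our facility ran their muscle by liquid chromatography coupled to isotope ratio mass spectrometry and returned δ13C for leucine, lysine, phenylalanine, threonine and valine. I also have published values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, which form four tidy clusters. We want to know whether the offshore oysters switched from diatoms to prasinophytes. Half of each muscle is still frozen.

A quick classification could report a switch that never happened, or miss a real one. Your five amino acids do not include isoleucine (Ile), and without it you should expect diatoms and prasinophytes to overlap. Those tidy clusters belong to the panel used to draw them. Losing lysine would probably leave all four distinct, but losing Ile threatens your exact contrast, whichever instrument you use.

1. Ask the facility whether Ile can be recovered as a clean peak. If it cannot, have the frozen muscle run by a method that resolves it. This matters more than anything below. Confirm that the calibration is comparable with that of the cultures.
2. Centre each culture and oyster over an identical panel: centred value = δ13C − that sample's panel mean. You can then drop one column, since the centred values sum to zero. That loses no information, whereas an unmeasured amino acid does.
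3. Fit a linear discriminant analysis to the cultures twice, with your five amino acids and with Ile added, recentring each time.
4. Compare the leave-one-out confusion matrices, counting diatoms called prasinophytes and the reverse. Overall accuracy can look respectable while this pair fails. The evidence for the overlap rests on one culture library, so measure its severity in yours.
5. Classify the oysters with a panel that separates the pair. If the pair merges and Ile is unobtainable, a pooled source is defensible but cannot reveal your switch. Instead, compare individual centred amino acids between sites, and report any difference without naming the algae responsible.
6. Check how far each classified oyster lies from the culture clusters. The model must choose a known group even for an animal supported by cyanobacteria, which your references lack.

Describe the final assignments as resemblance to a source, since they do not measure diet proportions.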